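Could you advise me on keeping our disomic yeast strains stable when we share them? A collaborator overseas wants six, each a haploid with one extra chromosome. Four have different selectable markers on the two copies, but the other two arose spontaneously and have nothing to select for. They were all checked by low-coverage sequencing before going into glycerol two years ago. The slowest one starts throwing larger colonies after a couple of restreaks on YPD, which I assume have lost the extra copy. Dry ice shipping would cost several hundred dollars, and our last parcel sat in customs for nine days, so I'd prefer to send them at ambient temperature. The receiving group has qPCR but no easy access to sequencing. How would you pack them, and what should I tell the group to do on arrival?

Send them at ambient temperature on sterile filter paper, where they cannot divide and be overtaken by euploids. Grow patches briefly from the glycerols, with double selection for the marked four, spot dense suspensions, dry, and seal in sterile foil. Include duplicates, the euploid parent and customs paperwork, with agar stabs as backup.

Tell the recipients to:

1. Revive immediately, using double selection where available and YPD otherwise.
2. Pick four to six typical small colonies per strain, more for the slowest, avoiding large ones.
3. Grow minimally and freeze in 15% glycerol at −80°C.
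4. Test those same cultures by genomic qPCR, comparing both arms of the extra chromosome with two other chromosomes. Keep clones near twice the euploid ratio.
5. Start every experiment from frozen stock, and recheck the unmarked two each time.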